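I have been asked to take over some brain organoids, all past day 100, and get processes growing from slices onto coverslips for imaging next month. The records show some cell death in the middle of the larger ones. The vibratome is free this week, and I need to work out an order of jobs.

My instinct is to cut now and save the centres. But the slices would then float for weeks, and even days afloat can spoil attachment. I can live with dead cores, which mostly fall out and leave rings that stick and sprout. So I will cut on plating day, about five days before imaging, with just 1–3 hours of incubator recovery.

Everything else must come first. Any viral label goes onto whole organoids 48 hours ahead. The glass gets 0.1 mg/mL poly-D-lysine overnight, a rinse and drying, then an hour of Matrigel at 37°C and a saline wash.

I will embed the smaller organoids in 3% low-melt agarose, cut 200–250 µm slices in ice-cold buffered saline, rest them briefly and gently plate those with good rims using a wide-bore tip. I want them anchored at the two-day feed and sprouting around day four, and I will stain to distinguish astrocytes from neurons.

The evidence gives no firm deadline. If I ever need to wait, I will first test held slices beside fresh ones from the same batch.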